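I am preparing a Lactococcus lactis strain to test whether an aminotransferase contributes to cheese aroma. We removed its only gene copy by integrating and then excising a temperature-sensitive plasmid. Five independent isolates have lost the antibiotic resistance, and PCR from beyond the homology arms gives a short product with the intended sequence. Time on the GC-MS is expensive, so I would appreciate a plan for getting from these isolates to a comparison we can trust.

A flanking PCR product carries information about one chromosomal site, so it cannot establish that a gene is absent from the cell. In Bacillus subtilis, pMAD integration and excision can yield clones with a correct deletion and a new copy elsewhere. That rests on a brief observation and may not extend to Lactococcus, but you can check your isolates in an afternoon. A surviving, active copy could make the enzyme seem irrelevant to aroma.

First, prepare DNA from purified colonies and confirm by PCR that the plasmid backbone is gone.

Next, place both primers of a new pair within the DNA you removed, away from retained gene ends and motifs shared with other aminotransferases. Run the pair on all five isolates alongside the parent and a reaction without DNA. Amplify a housekeeping gene from each isolate too, so that poor template cannot pass for a deletion.

Finally, book the GC-MS for isolates that lack the aminotransferase product while all controls behave. Repurify any positive isolate and repeat with a fresh extraction, dropping it if the product returns.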